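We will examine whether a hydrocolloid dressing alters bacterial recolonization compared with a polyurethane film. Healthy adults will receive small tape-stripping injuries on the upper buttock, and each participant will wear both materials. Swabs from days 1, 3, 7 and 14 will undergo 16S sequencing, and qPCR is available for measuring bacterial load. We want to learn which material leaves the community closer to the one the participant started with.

Each profile arises from DNA lifted off the skin together with background DNA from swabs and reagents. As tape removes the outer layers, where most bacteria live, the background's share grows. On the upper buttock, about 10 strips leave a community that can be sequenced, while about 15 leave bacterial DNA undetectable. Using the fresh injury as a reference could thus make recovery look poor under both dressings. We will set reference depth separately from injury depth.

1. We will first measure 16S load after 0, 5, 10 and 15 strips with our own tape and pressure. The evidence is limited and other labs' results are mixed, so the expected counts may not hold. The deepest level reliably above blanks will become our deep reference.
2. On day 0, three separate 2 cm² patches on one buttock will receive 0, 5 and 10 strips, subject to that pilot. Each will immediately be sampled once with about 50 firm strokes of a moistened swab.
3. On the opposite buttock, eight unswabbed patches will receive 15 strips, providing one per dressing per visit. Each will be sampled only on its assigned day, so earlier swabs cannot deplete it.
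4. We will also swab intact control patches at follow-up to estimate natural drift.
5. Air-exposed swabs will be processed alongside the samples, and only baselines exceeding them will be accepted. Any pre-amplification will be checked for distortion of composition.
6. We will calculate weighted UniFrac distances from each follow-up to that participant's surface and deep baselines, then compare dressings within participants, because people differ more than depths do.

Both trajectories will be reported. Recovering communities tend to resemble the surface on day 1 and the deeper layer by day 14, although dressings may change this. A return to the surface composition may outlast our follow-up, and we will not assume that the deep community is the true resident microbiome.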